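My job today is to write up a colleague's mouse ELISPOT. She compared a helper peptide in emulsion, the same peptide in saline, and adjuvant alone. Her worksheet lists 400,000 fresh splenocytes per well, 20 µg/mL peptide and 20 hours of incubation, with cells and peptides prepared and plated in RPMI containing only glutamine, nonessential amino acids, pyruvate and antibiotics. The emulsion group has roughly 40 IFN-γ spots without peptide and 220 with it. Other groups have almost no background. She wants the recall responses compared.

Background confined to one group makes me look at what the cells were cultured in. Proprietary serum-free media can contain proteins, and can stimulate cells primed by one immunization while the rest of the plate stays clean. Had she used one, I would split each animal's cells between it and base RPMI before interpreting anything. But she used base RPMI throughout, with no serum, albumin or substitute. There is no proprietary supplement to remove, so I can do the ordinary analysis.

First, I'll inspect the well images for debris, membrane damage and merged spots, and confirm that the same counting settings were used throughout. I'll also review viability and the positive controls, so that a failed sample is not scored as a nonresponder.

Second, I'll average the replicate wells for each mouse and condition. Any irrelevant-peptide wells should resemble that mouse's no-peptide wells.

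Third, I'll subtract each mouse's own no-peptide mean from its matching-peptide mean. A pooled plate background would be unsuitable because the groups have different baselines. For a typical emulsion mouse, 220 minus 40 gives 180 specific spots.

Fourth, I'll multiply by 2.5 to convert from 400,000 cells to one million. That example becomes 450 specific spots per million splenocytes.

Fifth, I'll plot every animal and compare groups using her planned test, with the mouse as the experimental unit. I'll give the differences with confidence intervals and show the unsubtracted counts alongside them.

Finally, I'll describe the raised baseline as IFN-γ release without added peptide in protein-free medium. Continuing stimulation by the emulsion depot is a reasonable explanation to offer in the discussion, although an overnight culture cannot prove what the cells were doing at harvest. The recall comparison can go to her today using the plates she has already run.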